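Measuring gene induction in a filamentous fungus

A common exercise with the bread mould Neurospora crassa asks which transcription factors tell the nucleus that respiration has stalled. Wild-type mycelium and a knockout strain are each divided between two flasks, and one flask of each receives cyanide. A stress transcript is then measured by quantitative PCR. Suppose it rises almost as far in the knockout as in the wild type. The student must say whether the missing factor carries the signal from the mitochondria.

The answer requires testing the stimulus. Cyanide is reactive and may reach the promoter by a second route, hiding a real relay. This happens in Candida albicans, but Neurospora needs its own controls.

Repeat the experiment with antimycin A and rotenone. For each compound, divide the knockout's treated-minus-untreated expression by the wild type's, on a linear scale. Low ratios with the selective inhibitors implicate the factor, whatever cyanide shows. Then give cyanide to a strain lacking Complex IV, its target. Induction above that strain's own untreated baseline reveals another route.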